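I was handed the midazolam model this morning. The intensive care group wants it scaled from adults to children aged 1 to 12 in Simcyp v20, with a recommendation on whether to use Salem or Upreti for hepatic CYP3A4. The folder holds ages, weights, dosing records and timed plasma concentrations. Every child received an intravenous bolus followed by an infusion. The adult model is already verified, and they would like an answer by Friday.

Is switching the liver profile a fair comparison? I remember that v20 changes the intestine along with it, giving Salem a maturing curve and Upreti none. That confuses the result when a drug is swallowed and much of it is metabolised crossing the gut wall. Midazolam syrup would raise that concern.

These doses all went into a vein, though. There is no intestinal first pass, so total AUC is dose/CL and Fg does not enter it. Extra runs with different gut curves would tell me nothing useful. I will do the ordinary comparison.

I'll match the virtual children to the recorded ages, weights and infusions, then run each hepatic profile with its defaults. For every child I'll calculate FE = predicted/observed AUC over the sampled interval. I'll summarise bias as 10^mean(log10 FE) and overall error as 10^mean(|log10 FE|), accepting up to 2 for the latter. Then I'll regress FE on age.

Experience with these functions varies between labs, so I'll let our concentrations decide. Friday's recommendation will be the profile with low error and the flatter age trend.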